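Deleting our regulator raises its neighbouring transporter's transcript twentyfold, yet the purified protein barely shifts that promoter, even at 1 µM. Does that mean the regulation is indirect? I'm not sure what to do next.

Not necessarily. My first bet is that the assay is missing something, since regulators often do control their neighbours directly. I'd work in this order:

1. Extend the probe across the whole intergenic region and about 100 bp into the gene, or use the operon's first promoter.
2. Check that the protein is active, using fresh, untagged material with reducing agent and its own promoter as a likely target.
3. Try plausible corepressors, such as the transporter's substrate or a metal (omitting EDTA).
4. Complement the deletion in trans. Failure to restore repression suggests a local effect, such as cassette readthrough.

Complexes can also fall apart in gels, so try SPR or fluorescence anisotropy. If binding stays weak, ChIP-qPCR will test occupancy in cells, and a negative there would favour indirect regulation.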